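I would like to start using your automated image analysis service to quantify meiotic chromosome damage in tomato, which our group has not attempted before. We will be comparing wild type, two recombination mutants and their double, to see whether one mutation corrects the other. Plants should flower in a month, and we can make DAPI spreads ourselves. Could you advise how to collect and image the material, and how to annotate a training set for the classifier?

I would use the coming month for a wild-type pilot on any flowering tomato, then train the classifier on spreads from all four genotypes. Plan to judge correction at anaphase II to early telophase II. Broken chromosomes can look whole earlier, probably because cohesion holds the pieces against their sisters. How much this hides in tomato is uncertain, so score both divisions and check that your mutants complete them.

Grow at least five genotyped plants of each, ideally siblings, randomised together and kept below about 28°C, since heat itself disrupts meiosis.

Start with buds of roughly 2 to 5 mm, and squash one anther from each in acetocarmine to relate size to stage. Fix the rest in fresh 3:1 ethanol and acetic acid for 24 hours, changing it once, then store in 70% ethanol at 4°C. Digest in about 1% each of cellulase and pectolyase in citrate buffer, pH 4.5, at 37°C, testing 1 to 3 hours. Spread in 60% acetic acid at 45°C, refix and mount in DAPI. Persistent cytoplasm usually calls for longer digestion.

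Image with a 63x or 100x oil objective, using consistent, unsaturated settings and short z-stacks to catch small fragments. Save 16-bit TIFFs with scale information. Aim for 30 to 50 cells per plant at both metaphase I and anaphase I to telophase I, plus at least 50 per genotype at anaphase II to early telophase II, across several plants. Capture every cell at those stages to avoid favouring dramatic ones.

Annotate blind to genotype, starting with 100 to 200 cells per genotype. Label stage first, keeping metaphase II separate because sisters are still joined, then outline bivalents (normally 12), univalents, fragments, bridges and tangles separately. Include debris and unscorable classes, and have two people score a fifth of the cells independently to settle definitions. Hold out whole plants for testing, and check accuracy in each genotype and stage. If fragment counts prove unreliable, grade cells as intact, mild or severe. Send a few pilot images before annotating in bulk to confirm the format.

Compare the double with each single at each stage, using plants as replicates, and check seed set. Report breakage and bivalent number separately. A mutation that prevents DNA breaks can abolish fragmentation yet leave 24 univalents, which a single damage score could mistake for full correction.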